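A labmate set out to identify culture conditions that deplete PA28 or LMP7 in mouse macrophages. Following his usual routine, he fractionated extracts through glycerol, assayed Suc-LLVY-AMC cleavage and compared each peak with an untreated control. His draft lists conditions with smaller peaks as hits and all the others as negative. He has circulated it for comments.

Neither list is secure until every extract, including the negatives, has been immunoblotted for PA28 and LMP7. A peak can stay close to full size without PA28α/β. Loss of LMP7, which β5 replaces, has no agreed signature: accounts differ among decreased, preserved and increased cleavage, and the reason is unknown. He should reassign the hits from band intensities. Since outside findings are inconsistent and may not transfer, he should also fractionate wild-type cells and both knockouts under his conditions, then use their separation and variability to judge whether peak size adds anything.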